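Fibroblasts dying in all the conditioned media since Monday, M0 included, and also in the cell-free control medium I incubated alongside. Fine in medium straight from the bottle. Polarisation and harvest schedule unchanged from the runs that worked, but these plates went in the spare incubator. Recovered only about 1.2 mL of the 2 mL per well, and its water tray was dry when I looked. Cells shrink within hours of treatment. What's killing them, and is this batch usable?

Almost certainly the medium has become hypertonic through evaporation in the dry incubator. Going from 2 mL to 1.2 mL concentrates everything about 1.7-fold, taking it from roughly 300 to 500 mOsm/kg. That explains the rapid shrinkage and why the cell-free control kills too.

To confirm, run the control medium and bottle medium on an osmometer. Without one, add 0.67 mL of sterile culture-grade water per mL of control medium and put it on fibroblasts beside the uncorrected version. If water rescues them, you have your answer. If not, check the spare incubator's CO2 and ask whether it was recently disinfected.

I wouldn't use this batch for real data. Water can restore the osmolality, but the macrophages were also under hypertonic stress, which changes what they secrete. Corrected medium would do for a rough pilot at most.

Remake it in your usual incubator, or fill the spare's tray with sterile water, let it equilibrate overnight and test it with a plate of medium first. Put PBS in unused wells and weigh the plates at the start and at harvest, since each milligram lost is a microlitre evaporated. Aim to lose less than about 5% of the medium, and start with fresh fibroblasts.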